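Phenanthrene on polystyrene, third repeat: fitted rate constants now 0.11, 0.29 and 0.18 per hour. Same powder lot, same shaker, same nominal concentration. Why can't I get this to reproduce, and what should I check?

My best bet is a poorly constrained fit. Polystyrene keeps absorbing phenanthrene slowly, so k trades off against the fitted plateau. An exponential forced through zero also inflates k to follow fast early diffusion, making it sensitive to your sampling times. Refit all three runs over the same time window with a shared plateau, a free intercept and no (0,0) point, and overlay the raw data. If they coincide, add points in the first minutes and one at a week or two. If they differ, check these in order:

- Wetting and clumping change the exposed area. Pre-wet overnight and keep the headspace and bottle orientation fixed.
- Fines segregate in the jar. Sieve and mix before weighing.
- Dosing errors and losses distort uptake. Measure the starting concentration, run polymer-free controls and use glass with foil-lined caps.

Then run six bottles together for four hours. Scatter implicates powder handling, while agreement points to differences between days, such as stock or temperature.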